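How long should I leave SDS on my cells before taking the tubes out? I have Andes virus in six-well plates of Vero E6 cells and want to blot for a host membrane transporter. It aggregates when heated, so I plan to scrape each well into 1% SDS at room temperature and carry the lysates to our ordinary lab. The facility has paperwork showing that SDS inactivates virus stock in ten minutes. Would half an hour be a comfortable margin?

No. Expect hantavirus-infected monolayers to remain infectious after 30 minutes in unheated 1% SDS. Your paperwork covers free virus, and neither that nor denaturing strength predicts what happens with cells.

Try 0.5% NP-40 for 30 minutes. Although milder, it can leave no detectable virus. The evidence is narrow, so check it inside containment:

1. Treat replicate infected wells with your complete buffer, using your highest cell count and smallest volume.
2. Remove the detergent by two rounds of dilution and 100-kDa ultrafiltration. Process saline-treated infected cells identically.
3. Add a little virus to processed uninfected lysate, since retained micelles could stop survivors from growing.
4. Culture each retained fraction on fresh cells for at least 7–9 days, preferably with further passages.
5. Test the supernatants by immunostained plaque assay, because infected cultures can look healthy.

Both controls must grow, and one positive treated well rejects the buffer. If you add SDS to extract your transporter, that mixture needs its own test. Move tubes only after a pass and biosafety approval.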